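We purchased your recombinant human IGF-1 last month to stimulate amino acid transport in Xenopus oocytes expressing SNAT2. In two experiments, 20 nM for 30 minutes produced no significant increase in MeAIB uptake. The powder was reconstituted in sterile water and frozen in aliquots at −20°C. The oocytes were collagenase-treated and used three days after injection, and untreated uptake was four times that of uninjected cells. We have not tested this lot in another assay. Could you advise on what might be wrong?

The first thing to establish is whether the IGF-1 is activating your oocytes, since your fourfold uptake signal shows that SNAT2 is working. Blot for phospho-Akt after 15 to 30 minutes with vehicle, 20 nM and 100 nM IGF-1, and 1 to 10 µM insulin as a positive control.

Check your buffer too, as even the 2 mM K⁺ in ND96 can mask oocyte responses to insulin, and possibly to IGF-1. Run the stimulation and uptake with and without K⁺ (replace KCl with NaCl). Give each buffer its own vehicle control, since basal uptake may shift.

If IGF-1 raises phospho-Akt, the assay conditions are responsible, which we think most likely. Besides the buffer, heavy SNAT2 expression or days in amino acid-free medium may leave little transporter to recruit. Try a quarter of the cRNA, assay on day two, and stimulate with 100 nM for 30, 60 and 120 minutes. Keep uptake linear and subtract identically treated uninjected controls. If transport stays flat, L6 myotubes are a better established model of SNAT2 regulation.

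If only insulin works, suspect the IGF-1 stock, as dilute protein without carrier can adsorb to tubes. Reconstitute a fresh vial according to its datasheet, generally at 0.1 mg/mL or more, include 0.1% BSA in dilutions, and store single-use aliquots at −80°C.

If neither works even without K⁺, collagenase may have damaged the receptors, or the batch may be unresponsive. Try another frog with gentler digestion or manual defolliculation.

We cannot yet exclude a problem with the lot. If fresh material also fails while insulin works, please send us the lot number and blot so we can investigate.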